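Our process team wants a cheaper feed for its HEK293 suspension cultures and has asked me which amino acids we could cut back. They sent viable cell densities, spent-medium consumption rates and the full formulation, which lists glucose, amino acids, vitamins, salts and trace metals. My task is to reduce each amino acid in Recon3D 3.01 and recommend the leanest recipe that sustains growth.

Any saving I predict depends on the model eating only what we provide, and I see no lipids in this formulation. That matters because its phospholipids need three Rtotal placeholders with no synthesis route. Out of the box, a triglyceride sink covers the shortfall and donates free fuel, which could make nutrients look dispensable. With that sink closed, every candidate recipe would fail.

So the baseline comes first. I'll block sinks and demands, limit imports to the formulation plus oxygen, and preserve default secretion. Into the cytosol goes stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, with reversible one-to-one links from Rtotal-CoA to Rtotal2-CoA and Rtotal3-CoA. Equal weighting will have to do until someone measures our fatty acids.

I'll probe all four inputs with temporary demands, making sure I haven't picked an isomer that needs dietary linoleate. Phospholipid synthesis and growth should then work, while ATP and carbon production must vanish without imports.

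Only then will I apply the measured rates and trim amino acids. Feasibility alone proves little, so the shortlisted recipes go into shake flasks.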